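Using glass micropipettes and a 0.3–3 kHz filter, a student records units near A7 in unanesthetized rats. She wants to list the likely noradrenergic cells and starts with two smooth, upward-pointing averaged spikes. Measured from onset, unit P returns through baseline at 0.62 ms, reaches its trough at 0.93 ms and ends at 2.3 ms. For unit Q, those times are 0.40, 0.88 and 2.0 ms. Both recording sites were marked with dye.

Most people would first pick the wider spike or look for a notch.

**1. Why would those choices mislead her?**

Width favors P, but ordinary spikes can be broad simply because all their phases are stretched together. Requiring a notch rejects both units, although putative noradrenergic A7 cells often lack one.

**2. What should she calculate instead?**

She should divide the onset-to-trough time, D3, by the onset-to-baseline-crossing time, D2. This removes overall stretching and reveals whether the trough is late for that spike. P gives 0.93/0.62 = 1.5, the ordinary proportion. Q gives 0.88/0.40 = 2.2, well beyond the working cutoff of about 1.7. The narrower spike, Q, is therefore the candidate.

**3. What must she check before listing Q?**

The cutoff has not been independently validated, so she should plot all her ratios without looking at firing patterns and place the boundary in the gap, if one exists. Q's dye mark must also lie among tyrosine hydroxylase-positive neurons. Even then Q remains putative, since certainty would require labeling the recorded cell itself.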